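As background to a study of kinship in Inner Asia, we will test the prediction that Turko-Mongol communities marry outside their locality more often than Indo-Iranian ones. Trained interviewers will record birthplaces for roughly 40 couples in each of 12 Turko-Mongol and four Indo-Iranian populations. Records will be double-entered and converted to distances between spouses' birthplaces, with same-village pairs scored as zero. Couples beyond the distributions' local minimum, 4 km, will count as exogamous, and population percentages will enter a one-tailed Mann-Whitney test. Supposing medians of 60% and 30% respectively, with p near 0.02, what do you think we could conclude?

The 4 km cut-off turns a continuous distance into a yes-or-no outcome, so it is natural to ask whether another value would change the result. For that to happen, many couples would have to lie near the boundary. Here it sits at a local minimum, where few do, separating same-village and neighbouring matches from more distant ones. Same-village pairs remain at zero under any threshold, and the same rule applies to both groups. Closing a 30-point gap would mean reclassifying roughly 12 of every 40 couples in one group alone, which a shift of a kilometre or two within that trough is very unlikely to do.

The analysis appropriately treats populations as the units, and the one-tailed test follows a direction predicted in advance. Twelve populations against four are enough to support a p value near 0.02.

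The result would support your prediction. You could conclude that the sampled Turko-Mongol communities marry outside their locality more often than the Indo-Iranian ones, typically about twice as often, at 60% versus 30% of couples.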